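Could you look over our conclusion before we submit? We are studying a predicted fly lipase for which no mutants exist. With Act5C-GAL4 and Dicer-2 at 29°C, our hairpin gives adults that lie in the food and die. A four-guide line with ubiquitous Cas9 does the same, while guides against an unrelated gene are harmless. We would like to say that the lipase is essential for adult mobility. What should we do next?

Test a null first. Many insults immobilize flies, so both reagents could agree through separate artifacts, and harmless control guides cannot clear yours. Cross your guides to nos-GAL4 with UAS-Cas9, and sequence two independent frameshifting deletions of essential coding sequence. Score trans-heterozygotes at 29°C, inverting vials before eclosion. If they are immobile, claim a requirement, ideally with rescue. If they are normal, run each reagent in null and wild-type backgrounds. Protection in nulls fits genetic compensation, whereas persistent immobility indicates an artifact. Meanwhile, write that the requirement remains unconfirmed.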